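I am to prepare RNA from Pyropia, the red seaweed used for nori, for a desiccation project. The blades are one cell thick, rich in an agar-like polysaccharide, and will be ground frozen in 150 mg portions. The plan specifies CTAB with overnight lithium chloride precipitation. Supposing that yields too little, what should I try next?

My instinct would be to purify harder, but that assumes contaminants are the limit, and this procedure is already long. Where little needs removing, extra handling probably just gives fragile material more chances to decay or go missing.

Here the overnight route could be causing the very shortage I would blame on slime. Agar-producing reds give roughly four or more times as much RNA by quick guanidine lysis and a silica column, and specialist polysaccharide kits can do poorly. CTAB's strength lies mainly in phenolic-rich browns. Still, Chondrus is red and favours CTAB, so I can't assume the outcome for nori.

I will therefore try an ordinary guanidine-based plant RNA column kit next, clearing the lysate by centrifugation before loading. I'll run it beside CTAB, in triplicate from one powder. Among methods that yield enough, I'll take the one with better integrity, looking for a 28S/18S ratio of at least 1.0.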